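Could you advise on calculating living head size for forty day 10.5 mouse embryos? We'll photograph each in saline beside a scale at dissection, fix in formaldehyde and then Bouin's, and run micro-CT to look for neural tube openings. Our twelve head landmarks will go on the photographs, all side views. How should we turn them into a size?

Seeking living dimensions in a workflow that includes fixation makes me look at the order of events. Chemical processing can contract soft tissue, biasing anything measured afterwards. Bouin's can shrink these heads by 26–27% linearly, beyond the usual 10–20%, so people measuring fixed heads divide by roughly 0.735, a factor they must verify because labs' results vary. Even formaldehyde–glutaraldehyde, losing just 2–8%, may not protect shape in air.

Your landmarks, though, come from pictures taken before any fixative touches the embryo, and later shrinkage cannot alter those. Calculate ordinary centroid size. Convert the coordinates to millimetres, find their centroid, sum the squared distances of the twelve landmarks from it, and take the square root. Report that as side-view centroid size, with no correction.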